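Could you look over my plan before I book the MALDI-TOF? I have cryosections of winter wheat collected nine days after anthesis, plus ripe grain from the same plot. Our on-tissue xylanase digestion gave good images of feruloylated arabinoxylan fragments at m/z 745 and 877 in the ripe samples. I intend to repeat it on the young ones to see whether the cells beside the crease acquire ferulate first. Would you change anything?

Yes, add acetylxylan esterase to the xylanase, ideally for both ages. Nine-day arabinoxylan is rich in acetyl groups, and its fragments at 743 and 875 have M+2 isotopes that bury your faint targets. A bright crease could simply mean more acetylation.

Try a CE6 enzyme, checking on a feruloylated standard that it spares ferulate. Avoid alkali, which cleaves both esters. Use enough esterase to erase the 42 Da acetyl ladders from the young sections. When 743 and 875 have disappeared, map the surviving signal at 745 and 877.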